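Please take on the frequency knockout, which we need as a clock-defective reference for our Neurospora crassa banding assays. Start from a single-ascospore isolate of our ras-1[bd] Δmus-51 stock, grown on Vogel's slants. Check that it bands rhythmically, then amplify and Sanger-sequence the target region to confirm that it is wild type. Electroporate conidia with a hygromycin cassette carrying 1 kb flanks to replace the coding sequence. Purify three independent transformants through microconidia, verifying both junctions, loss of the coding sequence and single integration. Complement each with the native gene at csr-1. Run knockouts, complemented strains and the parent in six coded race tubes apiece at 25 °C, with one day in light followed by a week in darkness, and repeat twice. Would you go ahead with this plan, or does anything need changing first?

For this strain to serve as a reference, any loss of rhythmic banding has to be traceable to frequency, so I start with the background. The ras-1[bd] allele makes conidiation rhythms visible, and checking the starting isolate establishes that it has a working clock and an intact target. The mus-51 deletion suppresses end joining, making 1 kb flanks ample. Hygromycin selection would fail if that deletion already carried the same marker, but bar-marked stocks are standard for this purpose, and nothing here suggests a clash.

Conidia contain several nuclei, so a primary transformant could retain wild-type copies that sustain the rhythm. Microconidial purification, followed by confirmation that the coding sequence is gone, deals with that. Junction checks, single integration and three independent transformants make an unrelated mutation an unlikely explanation.

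The deletion also disrupts the overlapping antisense transcript, but that belongs to the same clock locus and does not undermine a clock-defective reference. Effects on neighbouring genes are tested by restoring the native gene at csr-1. Insertion there gives cyclosporin resistance, so it needs no second use of hygromycin, and it relies on homologous recombination, which this background retains.

Finally, I consider whether the race tubes could mislead. A day in light followed by darkness at 25 °C should synchronise the parent and give roughly seven cycles. Strains lacking frequency can sometimes produce irregular bands with variable periods, so occasional banding would not mean that the deletion had failed. Running the parent and complemented strains alongside should distinguish that behaviour from a stable circadian rhythm of roughly 22 hours, while also exposing any problem with the medium or incubator.

I would go ahead as planned. I am fairly confident that the risk of a misleading reference is low, and loss of normal circadian banding in all three knockouts, restored by complementation, would justify using them.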